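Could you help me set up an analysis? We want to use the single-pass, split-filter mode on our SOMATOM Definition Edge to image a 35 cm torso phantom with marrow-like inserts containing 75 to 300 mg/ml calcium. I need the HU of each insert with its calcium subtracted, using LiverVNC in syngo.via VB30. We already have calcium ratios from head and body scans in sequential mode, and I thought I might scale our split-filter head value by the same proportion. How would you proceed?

A quick run would give you meaningless marrow values, possibly pinned at one end of the HU scale. With the default iodine beam-hardening correction active, split-filter virtual non-calcium values at this size can saturate low with a head-derived ratio and high with a body-derived one. The software applies a size adjustment meant for iodine, and a body ratio makes it count size twice.

Your scaling would also go the wrong way. Between 20 and 35 cm on this scanner, calcium's ratio climbs from 1.52 to 1.57 in sequential mode, but drops from 1.19 to 1.14 with the split filter.

First, disable the correction. Next, scan 50, 100 and 300 mg/ml calcium in the torso phantom in split-filter mode. Plot low-energy HU against high-energy HU and enter the fitted slope, which should be near 1.14. Borrowing the head value would cost roughly 200 HU in your densest inserts.

This remedy is established for your scanner, software, phantom size and concentrations, so process the whole series that way.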